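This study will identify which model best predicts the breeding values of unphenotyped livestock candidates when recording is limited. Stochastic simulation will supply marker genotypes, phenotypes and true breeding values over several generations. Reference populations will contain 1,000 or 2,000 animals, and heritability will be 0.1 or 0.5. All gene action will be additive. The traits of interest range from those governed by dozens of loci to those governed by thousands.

QTL number (50, 100 or 5,000) will be the primary factor, crossed with reference size and heritability. Additivity does not justify assuming GBLUP wins, because its equal marker variances leave sparsity unused. A separately tuned random forest and GBLUP will share 20 replicates. We will report paired differences in correlation with true breeding values, with standard errors, for each scenario. We expect a small forest advantage at 50 QTL, helped by few records and heritability 0.1. It should vanish as added QTL erode forest accuracy and leave GBLUP's stable. The crossover is provisional and will be checked here.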